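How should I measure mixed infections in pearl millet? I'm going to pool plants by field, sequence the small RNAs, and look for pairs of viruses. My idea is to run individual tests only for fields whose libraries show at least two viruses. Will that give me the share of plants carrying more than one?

That filter could discard fields with mixed infections. In pooled grass weeds, sequencing can miss a virus that RT-PCR finds in most plants, so expect this in millet and check. Strong reads in one field establish no detection limit elsewhere.

Keep separate plant extracts. Screen every pool by RT-PCR for all viruses seen in any library, even where reads are absent, using controls and sequencing the products. Test each plant for the viruses confirmed in its pool. Report plants carrying two or more divided by plants tested, with a binomial interval.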